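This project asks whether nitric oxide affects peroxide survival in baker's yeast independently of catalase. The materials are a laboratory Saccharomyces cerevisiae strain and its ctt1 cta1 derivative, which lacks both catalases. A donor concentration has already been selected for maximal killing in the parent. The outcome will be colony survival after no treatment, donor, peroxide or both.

Both agents will be titrated afresh in the mutant, with priority on low donor doses. Without catalase, protection by surplus NO could mask a pathway that saturates early. That pattern comes from E. coli and is uncertain in yeast. We will therefore test one, two and five times the minimum dose that arrests respiration, plus the parental dose, against mild through lethal peroxide levels. Using surviving fractions S, we will plot log10[S(both) / (S(donor) × S(peroxide))] against donor dose without forcing a monotonic fit. Values below zero indicate sensitization. A negative conclusion requires its absence throughout.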